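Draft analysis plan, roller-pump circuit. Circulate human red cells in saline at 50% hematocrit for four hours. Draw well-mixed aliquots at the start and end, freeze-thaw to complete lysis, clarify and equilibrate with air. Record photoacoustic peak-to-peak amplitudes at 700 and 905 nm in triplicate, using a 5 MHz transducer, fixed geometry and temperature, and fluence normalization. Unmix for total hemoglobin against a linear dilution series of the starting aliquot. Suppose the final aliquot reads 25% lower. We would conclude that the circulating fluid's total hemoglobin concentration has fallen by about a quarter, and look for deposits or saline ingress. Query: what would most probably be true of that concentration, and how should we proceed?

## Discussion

What do the cells do over four hours? Some rupture and release hemoglobin into the saline. Could that lower the reading? It might in intact suspensions, where packaging affects light scattering and sound generation. But both aliquots are fully lysed here, so that difference disappears. Hemoglobin freed by the pump is still counted.

Could their metabolism matter? Stored or starved cells shift their pH and oxygen affinity, and 700 nm is very sensitive to deoxyhemoglobin. But air equilibration should bring both lysates near saturation. Unmixing two wavelengths handles much of the remainder.

What about oxidation? Methemoglobin absorbs more than oxyhemoglobin at both wavelengths. I would expect it to raise the signal, and little should form in four hours. It is a poor explanation for this fall.

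Does the lysate itself distort the measurement? Protein concentration affects how efficiently heat becomes pressure, so the response may curve a little. Your dilution series uses the same material and would show that. Temperature, geometry and fluence are controlled. Mixing deals with settling, and clarification removes most scattering debris. Denatured hemoglobin could leave in that pellet, but losing a quarter that way would be surprising and should leave an obvious coloured mass.

Is the implied change plausible? It is large. Dilution alone would require added saline equal to a third of the starting volume. Deposition would mean substantial trapped material. Either should be easy to find.

I think the concentration most probably has fallen by about a quarter, and I am fairly confident because the preparation removes the main artefacts. Go ahead as planned, and look for saline ingress or retained cells and deposits.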